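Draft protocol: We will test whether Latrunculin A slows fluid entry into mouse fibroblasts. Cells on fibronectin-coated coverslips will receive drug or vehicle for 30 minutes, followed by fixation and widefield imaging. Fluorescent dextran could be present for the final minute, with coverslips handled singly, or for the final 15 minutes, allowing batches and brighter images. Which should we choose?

Comments: The longer option lets material leave the compartment while you are still counting its arrival. Contents then reflect two processes, and a treatment can alter either. Searches for drug-mimicking metabolites face this difficulty: the active molecule can become scarcer in cells, possibly because they export it.

Should the drug make fibroblasts retain dextran, 15 minutes would flatter their intake and could suggest that actin is dispensable. That needs checking in your cells. In fly S2R+ cells, about 40% of loaded dextran leaves within 5 minutes, and Latrunculin A inhibits this loss, so prolonged labelling conceals a more than twofold drop in entry. Choose the short option.

1. Pulse for 1 minute at 1–2 mg/mL, improving detection if images are dim.
2. Confirm that control uptake is roughly linear around that time.
3. Before accepting a null, load untreated cells for 2 hours, wash, and chase in drug or vehicle, measuring the fraction remaining frequently over the first 5 minutes.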